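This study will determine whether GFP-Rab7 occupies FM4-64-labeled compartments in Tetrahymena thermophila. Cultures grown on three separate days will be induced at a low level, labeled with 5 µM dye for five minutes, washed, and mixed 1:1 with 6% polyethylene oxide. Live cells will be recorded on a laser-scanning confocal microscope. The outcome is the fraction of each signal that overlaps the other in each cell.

**Eligibility.** Only cells with few or no apparent multivesicular phagosomes will be captured and scored. These bodies develop in mounted cells, particularly in polyethylene oxide, and accumulate FM4-64. Accepting every still, healthy-looking cell would therefore risk counting them as endosomes.

**Screening.** With GFP hidden, the operator will search each cell's full depth for phagosome-sized, dye-positive bodies with internal vesicles. Ordinary food vacuoles and posterior endosome clusters will not count. Affected cells will be rejected whole and logged.

**Timing.** Because more cells become affected as mounts age, a pilot slide will be used to fix both the exclusion cutoff and the slide replacement interval.

**Scoring.** Channels will be acquired simultaneously in single planes and thresholded independently. Each channel's score will be its summed intensity within both masks divided by that within its own mask.

**Checks.** The size of the bias has not been established, so we will plot scores and rejection rates against minutes since mounting. Any drift will prompt a comparison of new and old mounts matched for time after labeling. Rejection rates will also be compared with those of untagged cells.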